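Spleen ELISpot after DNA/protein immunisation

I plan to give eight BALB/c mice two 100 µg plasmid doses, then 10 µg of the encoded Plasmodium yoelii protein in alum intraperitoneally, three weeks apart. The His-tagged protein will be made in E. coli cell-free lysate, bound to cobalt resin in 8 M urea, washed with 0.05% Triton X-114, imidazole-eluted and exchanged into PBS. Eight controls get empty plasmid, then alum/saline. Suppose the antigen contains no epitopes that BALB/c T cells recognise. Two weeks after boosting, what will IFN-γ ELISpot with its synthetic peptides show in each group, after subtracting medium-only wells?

An IFN-γ spot marks a cell secreting cytokine during culture, so a net signal requires something in the peptide wells that is absent from the medium-only wells.

The protein boost may carry E. coli proteins and residual endotoxin, and only the immunised mice receive these. They could prime T cells against bacterial contaminants, which would matter if the same protein preparation were used for recall. Synthetic peptides contain none of that material, however, so those cells have nothing to respond to. Chance cross-reactivity is unlikely to produce a group-wide signal.

Plasmid CpG motifs, alum and endotoxin could also raise spontaneous secretion. That activation should have largely subsided after two weeks, and any remainder appears in both peptide and medium wells and is subtracted. Peptide impurities or solvent would affect both groups similarly and are usually negligible at working concentrations.

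With no recognised epitopes, both groups should therefore show net counts near zero, scattered by a few spots either way, with no meaningful difference between them. A strong mitogen response would confirm that the cells were functional. A clear peptide response confined to immunised mice would be good evidence that the antigen does contain T-cell epitopes.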